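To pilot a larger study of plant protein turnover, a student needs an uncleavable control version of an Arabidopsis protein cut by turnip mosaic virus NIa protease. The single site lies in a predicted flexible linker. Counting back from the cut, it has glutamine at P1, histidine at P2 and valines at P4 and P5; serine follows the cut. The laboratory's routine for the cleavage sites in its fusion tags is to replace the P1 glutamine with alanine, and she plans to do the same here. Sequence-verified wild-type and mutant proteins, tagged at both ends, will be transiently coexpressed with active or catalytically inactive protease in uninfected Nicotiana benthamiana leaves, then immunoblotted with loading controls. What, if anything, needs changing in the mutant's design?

The assay is well equipped to detect cleavage. Inactive protease distinguishes NIa activity from host proteolysis, tags at both ends help separate cutting from poor expression, and uninfected leaves exclude other viral proteases. A substitution in a flexible linker is also unlikely to disturb folding.

The remaining issue is whether the alanine routine transfers to this sequence. It works in fusion tags because removing the glutamine leaves the protease no acceptable alternative alignment. Turnip mosaic virus NIa favours valine at P4, histidine at P2, glutamine at P1 and a small residue, such as serine or alanine, after the cut. Here Val-Val-X-His-Gln-Ser would become Val-Val-X-His-Ala-Ser, which should greatly weaken cleavage at the original bond.

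The adjacent valines, however, allow a second alignment one residue towards the amino terminus. The P5 valine becomes P4, histidine becomes P1, and the introduced alanine becomes the small residue after the cut. The mutation thus improves that position in the shifted site. This alignment loses the preferred histidine at P2 and lacks glutamine at P1, so it may be inefficient. But histidine can mimic some of glutamine's hydrogen bonding, and the P1 preference of this protease family is not absolute. With an exposed linker and days of protease overexpression, even slow cutting could yield substantial product.

Such cleavage is a risk rather than a certainty, but its fragments would differ from the wild-type ones by only one residue. On a blot, the control would appear to be cut normally, wrongly suggesting that the site had been misidentified. Proline should avoid this at no extra cost, since it is a very poor P1 residue in the original alignment, strongly disfavours cutting immediately before it in the shifted one, and should be tolerated in a linker.

I recommend replacing the P1 glutamine with proline instead of alanine, then running the coexpression comparison as planned.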